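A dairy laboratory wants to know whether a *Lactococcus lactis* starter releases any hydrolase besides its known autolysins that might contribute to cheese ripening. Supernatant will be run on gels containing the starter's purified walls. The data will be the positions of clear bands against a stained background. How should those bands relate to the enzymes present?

Try autoclaved parental and poorly cross-linked cells, ideally from the starter's background, each unstripped and acid-stripped, with 72 hours of renaturation.

A band requires an enzyme to refold and then clear enough substrate. Detection therefore depends on substrate and incubation as well as presence. In *Enterococcus faecalis* JH2-2, parental walls miss AtlE, while autoclaved weakened cells reveal it. Cross-linking, preparation or renaturation could explain this, hence both cell types. In suspension, stripping aids some enzymes but stops AtlE, hence both treatments. Your lactococcus may hide a similar enzyme, so compare all four gels.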